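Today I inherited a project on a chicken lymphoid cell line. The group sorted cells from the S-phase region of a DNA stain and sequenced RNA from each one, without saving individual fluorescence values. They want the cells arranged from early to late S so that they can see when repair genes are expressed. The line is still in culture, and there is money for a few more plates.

The fraction of its genome a cell has copied measures its progress through S. Seurat's human tumor markers may not track that, and two negative scores automatically mean G1, which can mislabel most S-phase mouse stem cells. Chicken needs its own check.

I will sequence DNA and RNA from the same new cells, call replicated bins against G1 controls, and compute 100 × replicated bins / analyzed bins. Using cells scoring 10–90%, I will select markers with generalized additive models, confirm that their diffusion map follows replication, and then order the original cells.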